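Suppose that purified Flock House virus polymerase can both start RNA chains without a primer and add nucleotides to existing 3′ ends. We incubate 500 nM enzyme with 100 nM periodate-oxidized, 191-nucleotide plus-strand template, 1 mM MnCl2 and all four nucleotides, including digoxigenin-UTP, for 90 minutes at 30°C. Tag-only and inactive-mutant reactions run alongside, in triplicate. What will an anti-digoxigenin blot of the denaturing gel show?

Let's draw the template's 3′ end. Periodate opens the terminal ribose and converts its two hydroxyls to aldehydes, so there is nothing to extend. That closes two routes to labelled RNA: adding nucleotides directly to the template, and folding it back to prime a hairpin of about double length. Primer-free initiation remains open, because the new chain uses an incoming nucleotide's own 3′ hydroxyl. With all four nucleotides present, we can make a complementary strand containing digoxigenin-U throughout.

Could the damaged end prevent initiation too? It might lower efficiency or shift the start slightly, but the bases are intact and the template only has to be read. With manganese, which generally favours initiation, excess enzyme and 90 minutes, even copying 1% gives about 1 nM of multiply labelled product, which should be detectable.

Could terminal addition still muddy the picture? Any template that escaped oxidation could be tailed, but periodate treatment normally goes nearly to completion, so that should contribute little. The new strands also have free 3′ hydroxyls and may gain a few residues. We would expect that to broaden the band slightly, without creating a separate large product.

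So we expect a labelled band at about template length, 191 nucleotides, in the active-enzyme lanes, representing newly initiated minus strand. It may run a little slowly because of the bulky digoxigenin groups and any short tails, with fainter incomplete products below. The oxidized template itself stays unlabelled, there should be no substantial double-length hairpin band, and the tag-only and inactive-mutant lanes should be blank.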